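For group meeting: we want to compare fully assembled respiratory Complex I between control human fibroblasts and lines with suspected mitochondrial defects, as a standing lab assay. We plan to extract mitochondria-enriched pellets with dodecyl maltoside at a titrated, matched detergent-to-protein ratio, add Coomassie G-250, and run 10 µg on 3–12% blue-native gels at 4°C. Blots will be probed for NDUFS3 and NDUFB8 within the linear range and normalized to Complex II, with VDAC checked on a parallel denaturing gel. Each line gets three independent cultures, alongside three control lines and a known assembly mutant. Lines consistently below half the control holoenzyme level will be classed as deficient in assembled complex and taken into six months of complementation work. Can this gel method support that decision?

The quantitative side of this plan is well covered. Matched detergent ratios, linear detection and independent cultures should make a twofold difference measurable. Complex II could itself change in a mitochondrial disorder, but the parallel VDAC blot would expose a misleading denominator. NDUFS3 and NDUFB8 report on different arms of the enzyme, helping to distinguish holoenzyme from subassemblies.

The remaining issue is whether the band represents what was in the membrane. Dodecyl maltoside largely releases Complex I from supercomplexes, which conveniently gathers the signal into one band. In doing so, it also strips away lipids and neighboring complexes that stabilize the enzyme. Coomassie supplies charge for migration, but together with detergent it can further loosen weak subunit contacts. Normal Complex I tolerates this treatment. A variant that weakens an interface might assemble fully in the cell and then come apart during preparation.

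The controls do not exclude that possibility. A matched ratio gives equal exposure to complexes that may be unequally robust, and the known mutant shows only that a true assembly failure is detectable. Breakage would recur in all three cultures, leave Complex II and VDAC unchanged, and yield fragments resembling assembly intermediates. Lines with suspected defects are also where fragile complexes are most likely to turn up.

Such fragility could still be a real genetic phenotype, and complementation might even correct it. What matters, then, is whether that distinction would change which lines deserve the six months. The three control lines undergo the same extraction at the same titrated ratio, under conditions that normal Complex I withstands. A line that yields less than half their holoenzyme in three independent cultures therefore either builds too little complex or builds one that holds together abnormally poorly. Both are defects in producing a stable assembled enzyme, and both lead to the same next experiment. If restoring a candidate gene restores the band, that links the gene to the defect in either case. Separating failed assembly from instability belongs to the later study of mechanism and would not alter the selection.

The errors that could waste the effort are a poor culture, uneven loading, a saturated blot or an unusual control donor. Replication, the Complex II and VDAC comparison, linear detection and multiple control lines already address those, while the known mutant shows that a real loss is visible.

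The blue-native method can support the decision. The assay should run as planned, with lines consistently below half the control level taken into complementation.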